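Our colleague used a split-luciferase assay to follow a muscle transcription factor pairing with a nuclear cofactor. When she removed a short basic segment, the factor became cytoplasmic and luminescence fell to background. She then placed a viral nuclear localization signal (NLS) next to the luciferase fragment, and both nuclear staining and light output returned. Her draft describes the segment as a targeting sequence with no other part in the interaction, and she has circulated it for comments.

Most people would reach for an added NLS first, as she did. Yet this removes one basic segment and supplies another, which might take over a binding role wherever it is attached. A luminescence reading cannot reveal which segment supports the complex. The draft should therefore call the binding role unresolved.

The informative constructs keep the native segment and carry no viral signal. She should locate its four-residue classical monopartite core and alter the third residue alone, because importin relies chiefly on the other three. An alanine version and a more conservative version make a suitable pair. Turning the entire segment into alanines would merely block import again.

After confirming nuclear staining and comparable expression, she should read both on a plate with wild type and the deletion. A nuclear mutant that goes dim would implicate the segment beyond targeting, despite her rescue. Bright mutants would clear only those particular substitutions.

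This concern rests on limited co-immunoprecipitation evidence, and the replacement mechanism has not been tested. She can check any loss of light by precipitating the same mutants.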